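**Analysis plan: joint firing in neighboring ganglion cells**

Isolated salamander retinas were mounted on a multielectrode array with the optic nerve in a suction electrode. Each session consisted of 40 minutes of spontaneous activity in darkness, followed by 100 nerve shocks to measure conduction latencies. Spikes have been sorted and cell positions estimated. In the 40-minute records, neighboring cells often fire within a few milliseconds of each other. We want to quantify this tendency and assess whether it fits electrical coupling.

**Rationale.** Extra firing just after a mass shock to the nerve is poor evidence of coupling, because stimulation may alter the cells' own excitability. Here, every spike to be analyzed was recorded before the first shock. That cause is absent, so we will use standard cross-correlation analysis and interpret it in the usual way.

**Steps**

1. We will retain units with stable rates and clear refractory periods, and remove duplicates of the same cell detected on adjacent electrodes.

2. For each pair, we will histogram spike time differences from −100 to +100 ms in 0.5 ms bins, using the whole spontaneous record.

3. We will calculate the count expected per bin under independence as N₁N₂Δ/T, where N₁ and N₂ are the spike counts, Δ is the bin width and T is the duration in the same units.

4. To separate fast synchrony from slow shared fluctuations, we will generate surrogate trains by jittering each spike within ±10 ms. We will test the observed count within ±3 ms against the surrogates, controlling the false discovery rate across pairs at 5%.

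5. We will express strength as the observed count minus the surrogate mean, divided by √(N₁N₂), and plot it against distance between cells.

6. We will inspect raw waveforms for significant pairs, because missed overlapping spikes can create a false dip at zero lag.

7. We will summarize each retina separately before combining results, since pairs that share cells are not independent.

**Interpretation.** Sharp peaks a millisecond or two on either side of zero, confined to near neighbors, will be reported as the expected signature of reciprocal electrical coupling. Broader central peaks will be read as probable shared input. Conduction latencies will be tabulated separately, and the correlation analysis needs no additional control for the shocks.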